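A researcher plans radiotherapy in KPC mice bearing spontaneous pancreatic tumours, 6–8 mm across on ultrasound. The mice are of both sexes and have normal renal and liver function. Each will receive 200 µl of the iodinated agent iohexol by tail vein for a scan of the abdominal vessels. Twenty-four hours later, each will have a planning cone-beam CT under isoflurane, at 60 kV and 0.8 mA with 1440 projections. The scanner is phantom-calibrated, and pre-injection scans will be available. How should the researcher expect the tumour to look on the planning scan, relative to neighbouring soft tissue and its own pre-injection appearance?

The tumour will stand out only if iodine enters it, remains for a day, and raises attenuation above the scanner's noise. Assuming a formulation of 300–350 mg iodine per ml, each mouse receives 60–70 mg. Distributed through roughly 5 ml of extracellular fluid, that could put a few milligrams per millilitre into even a poorly perfused tumour. At 60 kV, each milligram per millilitre adds a few tens of Hounsfield units, so a sizeable fraction of that peak must persist to be visible.

The first step is clearance from blood. Iohexol is small, scarcely protein-bound and freely filtered, with a half-life of tens of minutes in mice with normal kidneys. Twenty-four hours allows dozens of half-lives. Neither sex differences nor a spell of anaesthesia would leave useful vascular contrast.

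The second step is escape from the tumour, where dense stroma and compressed vessels could delay washout. Take the unfavourable case of a sphere of radius 4 mm with no working vessels. With a tissue diffusion coefficient near 0.0002 square millimetres per second, the emptying time constant, radius squared divided by about ten times that coefficient, is a little over two hours. Even halving the diffusion rate leaves under one per cent after a day. Fibrosis can therefore give delayed enhancement over minutes to hours, but iohexol lacks the binding or macrophage uptake that would hold it overnight. A secluded necrotic or cystic pocket might retain a trace, which would not outline the mass.

The last step is detection. Using 1440 projections reduces noise, but scatter and abdominal motion still obscure differences of a few Hounsfield units. Phantom calibration cannot recover these, and subtracting the earlier scan adds registration error as the bowel shifts.

The researcher should expect, with high confidence, a tumour of about the same density as neighbouring soft tissue and essentially unchanged from its pre-injection appearance. It may be recognisable by its bulk, but the previous day's iohexol should provide no usable border.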